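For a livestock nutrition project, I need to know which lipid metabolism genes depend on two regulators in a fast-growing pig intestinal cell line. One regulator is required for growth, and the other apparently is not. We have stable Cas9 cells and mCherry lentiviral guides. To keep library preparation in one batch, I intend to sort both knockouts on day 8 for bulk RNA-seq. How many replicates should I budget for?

Budget for eight, each of a few hundred sorted cells, but changing the date matters more. Collect the growth-required regulator on day 2 and the other on day 4, each with matching controls. Freeze the lysates and you can still prepare one batch.

By day 8, even the dispensable regulator's response may have come and gone. An mCherry-positive population includes cells with working copies, which may displace the nulls, and the nulls themselves may adapt. The pooled fold change is roughly 1 − f + fr, where f is the null fraction and r the change in those cells. For r = 0.25, a fall in f from 0.4 to 0.1 shrinks a 30% decrease to under 8%. A quiet day 8 profile therefore could not show that a regulator has few targets.

Support for this pattern is mixed, so first try days 2, 3, 4, 5 and 7 in your pig cells, measuring protein loss each time. Use three guides per gene, plus non-targeting and safe-locus cutting controls, and adopt the earliest day that gives consistent changes.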